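A durable signal records the past, and can mislead when it is read as a report of the present state or position of its source.

After some antibody injuries, the protein scaffold of a mouse nerve terminal breaks apart, but the fragments remain and take up stain. Counting stained terminals consequently overestimates how many are intact. The investigator has to ask whether the branches are still continuous.

Position can be equally deceptive. The RNA called H19 forms compact spots in fetal muscle nuclei, often well away from either copy of its gene. It may have migrated there, although this is unproven. Both stains detect real material, and the error lies in what is inferred from it.

**Worked case**

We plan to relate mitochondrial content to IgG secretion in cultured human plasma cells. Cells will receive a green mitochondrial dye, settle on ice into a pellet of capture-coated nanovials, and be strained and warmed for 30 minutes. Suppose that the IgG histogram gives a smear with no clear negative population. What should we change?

Here, too, an accumulated deposit is taken as evidence about whatever lies beside it. If deposits can arrive from elsewhere and endure, inactive sites will appear active. IgG leaked during loading resembles the RNA in being found away from its source, and the fragments in continuing to stain. It raises the signal of non-secretors, which would weaken any relationship with mitochondrial content.

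Inspecting shapes won't rescue a cytometry measurement, and washing cannot remove captured IgG. Instead, supplement the ice with unconjugated soluble anti-IgG at about 25 µg/mL, added to the cells before they reach the pellet. Rinse it out on the strainer before warming. Compare with an unblocked tube, in which cells bearing surface IgM or IgA should show more false signal. Resist lengthening the incubation to pull the populations apart. Keep it at about 30 minutes, because strong and moderate secretors converge as their nanovials fill.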